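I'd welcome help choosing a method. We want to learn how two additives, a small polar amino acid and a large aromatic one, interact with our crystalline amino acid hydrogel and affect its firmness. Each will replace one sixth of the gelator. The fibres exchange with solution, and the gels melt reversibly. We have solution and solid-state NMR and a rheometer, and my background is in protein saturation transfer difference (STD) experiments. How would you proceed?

The big change from proteins is that your receptor consists of its own ligand. Whenever that holds, sites can be created or lost, so a weaker binding response needn't signify displacement.

Both additives could lower gelator STD, one by enlarging the free pool and the other by joining the fibres and probably slowing release. Protein habits would label both as softeners, although even a large, exchanging molecule may stiffen the gel.

Because gelator STD can fall whatever happens to firmness, locate the components first. Make an additive-free control at five sixths of the usual gelator concentration, since substitution also dilutes it. When intensities stabilise, quantify dissolved material by fully relaxed proton NMR against a coaxial standard. Next, look for each additive in wet gels by carbon-13 cross-polarisation magic angle spinning (CP/MAS). Only then collect STD build-ups over 0.25–6 seconds and compare initial slopes. Additive STD with broad CP/MAS peaks and more solid gelator makes stiffening plausible. Neither signal, with more dissolved gelator, predicts softening. Check each assignment on your rheometer.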